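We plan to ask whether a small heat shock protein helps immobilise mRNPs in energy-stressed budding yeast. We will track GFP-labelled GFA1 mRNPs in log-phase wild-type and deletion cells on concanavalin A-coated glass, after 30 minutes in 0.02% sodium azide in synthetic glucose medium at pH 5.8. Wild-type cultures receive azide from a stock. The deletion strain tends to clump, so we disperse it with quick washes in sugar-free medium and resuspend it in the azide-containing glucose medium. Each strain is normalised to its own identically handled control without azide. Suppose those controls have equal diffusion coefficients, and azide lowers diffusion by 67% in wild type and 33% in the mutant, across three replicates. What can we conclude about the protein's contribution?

The two azide treatments start from different places. Wild-type cells receive azide while growing in glucose, whereas mutant cells lose their sugar briefly and then meet glucose and azide together. The comparison is between a threefold and a one-and-a-half-fold slowing, so I need to know whether the stress was equivalent.

Clumping could distort tracking, but the cells are dispersed and the equal control coefficients argue against a large measurement bias. Those controls also make a basal mobility defect unlikely. Concanavalin A and the GFP label are shared. Azide entry depends on external pH, and although growth acidifies medium, that should matter little if pH 5.8 holds in both preparations. Three replicates limit precision, but a consistent gap of this size could easily be real.

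Normalising to an identically handled control works when handling and treatment have separate effects. Here both act on energy metabolism. Azide blocks respiration, leaving cells in glucose dependent on glycolysis, and removing glucose can disturb ATP, cytosolic pH and translation within minutes. Restarting glycolysis requires an initial investment of ATP. The washed control can recover with working mitochondria, while the washed, azide-treated cells must recover without them. Equal controls therefore show that the wash leaves no lasting effect on diffusion without azide, but say nothing about how it changes the response to azide.

I might expect the wash to deepen energy depletion, which would make the mutant's weaker slowing more impressive. However, brief starvation also triggers stress signalling, and fresh glucose medium could support glycolysis better than the wild type's partly used medium. I cannot assign a direction to the bias, and further replicates would simply reproduce it.

My reading is that the washed mutant slows less than the unwashed wild type, and that the difference cannot yet be attributed to the protein. I am confident about that limitation, though the wash may prove harmless. I would repeat the comparison with both strains dispersed by identical washes in glucose-containing medium, then given azide from the same stock. If the gap persists, it would support a contribution of the protein to immobilisation, whether direct or indirect.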